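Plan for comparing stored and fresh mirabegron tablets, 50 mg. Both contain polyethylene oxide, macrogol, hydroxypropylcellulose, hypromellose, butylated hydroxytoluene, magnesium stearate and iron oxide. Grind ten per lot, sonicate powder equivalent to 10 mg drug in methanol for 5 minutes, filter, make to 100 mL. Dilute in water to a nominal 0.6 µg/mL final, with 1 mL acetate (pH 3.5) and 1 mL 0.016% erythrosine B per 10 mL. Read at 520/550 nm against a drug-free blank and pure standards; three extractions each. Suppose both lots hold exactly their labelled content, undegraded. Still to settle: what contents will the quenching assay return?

The amounts reaching the cuvette set the scale. The extract contains 100 µg/mL mirabegron and is diluted about 167-fold to 0.6 µg/mL, or 1.5 µM. The dye ends up at 16 µg/mL, about 18 µM. This is roughly a twelvefold excess, so the dye will not run out even if each drug molecule binds two.

The first question is whether co-extracted excipients could alter the fluorescence or compete in ion pairing. Assuming a tablet of roughly 250 mg, all excipients together could contribute only about 2.4 µg/mL. Most of that is polyethylene oxide, macrogol and cellulose ethers, which are neutral and lack the protonated amine that pairs with the dye. Polymers can bind xanthene dyes, but this mass is only about 50 µM of ethylene oxide units, or three per dye molecule. Binding a meaningful fraction would require strong association, whereas these polymers interact weakly. Iron oxide and most magnesium stearate stay on the filter, and butylated hydroxytoluene is present at roughly nanomolar levels. None is likely to rival the drug's quenching.

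The second question is whether five minutes can extract drug from a matrix designed to release it over hours. That slow release depends on an intact tablet forming a thick aqueous gel. Grinding removes the long diffusion path, and methanol dissolves mirabegron readily while dissolving high-molecular-weight polyethylene oxide poorly at room temperature. Diffusion out of wetted particles roughly 100 µm across takes seconds to a few minutes, and 10 mg in tens of millilitres is well below saturation. With the filter rinsed through, losses should be small.

Both lots should therefore return approximately 50 mg per tablet, or 100% of label within a few percent of ordinary assay scatter, with no meaningful difference between stored and fresh tablets.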